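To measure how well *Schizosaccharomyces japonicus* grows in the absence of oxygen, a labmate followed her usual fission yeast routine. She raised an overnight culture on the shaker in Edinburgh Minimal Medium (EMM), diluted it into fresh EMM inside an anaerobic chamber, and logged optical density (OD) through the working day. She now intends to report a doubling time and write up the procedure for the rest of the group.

What she has measured is the transition out of air. Even *S. pombe*, which requires oxygen, manages a few divisions on the lipids it brings along. She needs evidence that EMM sustains growth after an anaerobic preculture.

There is good reason to try. *S. japonicus* uses hopanoids in place of sterols, and its anaerobic rate in EMM at 37 °C can be close to its aerobic one. Still, experience with EMM is mixed across laboratories. The cause is untested, so she must check her own chamber and temperature.

She should begin with aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES). Each then seeds a chamber preculture in the matching oxygen-purged medium. Only when that reaches the end of exponential phase should she inoculate the flasks to be measured.

Both media need aerobic and anaerobic flasks, with anaerobic YES serving as the positive control. For a negative control, she can use *S. pombe* or *S. japonicus* lacking squalene-hopene cyclase. Continued anaerobic growth of either suggests that oxygen is getting in.

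Next she should follow the lag, exponential phase and plateau. The doubling time is ln(2) divided by the slope of the straight portion of ln(OD) against time. Precise comparisons also need cell counts, as cell dimensions shift in anoxia.

Failure confined to anaerobic EMM points to the medium under her conditions. She can then use YES or, if the medium must be defined, yeast nitrogen base without amino acids. The latter takes 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and uracil, histidine and leucine at 75 mg/l each. Prototrophs get the full recipe too, because that is the tested version. Ergosterol and Tween 80 are unnecessary in both alternatives.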